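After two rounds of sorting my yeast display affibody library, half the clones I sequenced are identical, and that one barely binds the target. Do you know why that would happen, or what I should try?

Most likely you've enriched a clone that binds your detection reagent, such as streptavidin or the secondary antibody. It could also be a weak binder that got through on high display or avidity, especially if you used beads or a multivalent target. Less likely, it grows faster or already dominated the starting library.

One flow experiment should sort out most of this. Stain the clone with detection reagents alone, with a target titration up to about 1 µM, and for its display tag. Signal without target means a reagent binder, while weak, target-dependent signal suggests loose selection. If it shows neither, check for a stop or frameshift, since nondisplaying cells often outgrow the rest.

For a reagent binder, go back to the round one output, deplete against the reagents, and alternate between streptavidin and anti-biotin detection. For a weak binder, use monomeric target at a lower concentration and collect the top 0.5 to 1% on a diagonal gate of binding against display. For a fast grower, require the C-terminal tag and keep outgrowth short, in glucose. Sort at least ten times the pool's diversity each round.

Test the other clones you sequenced too, since you may already have a good binder. If nothing binds, check that your target is folded and labeled, then restart from the naive library.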